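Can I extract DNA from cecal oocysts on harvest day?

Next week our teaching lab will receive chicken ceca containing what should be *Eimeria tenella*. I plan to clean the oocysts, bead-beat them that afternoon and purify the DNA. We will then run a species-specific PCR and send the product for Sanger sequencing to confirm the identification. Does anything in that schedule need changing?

Best answer: Your schedule is fine. Timing matters for shotgun sequencing of the nuclear genome, where fresh cecal *E. tenella* oocysts can give abundant DNA but few parasite reads. For that job, you would first keep them for about five weeks in 2% w/v potassium dichromate, agitated at 21 °C.

You are sequencing a species-specific PCR product, though. The primers pick out their target even when the parasite supplies little of the total DNA, so fresh material works. Include your usual positive and no-template controls, and extract that afternoon.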